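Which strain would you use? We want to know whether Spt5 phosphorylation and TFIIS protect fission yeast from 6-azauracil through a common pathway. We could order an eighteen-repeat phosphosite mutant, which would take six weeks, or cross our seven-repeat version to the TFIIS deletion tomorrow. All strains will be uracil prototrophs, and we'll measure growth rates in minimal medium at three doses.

Differing uracil markers often confound this drug assay, but your strains are all prototrophs.

The quicker route does bring along an unintended genetic change. Trimming a scaffold can cost cells a reserve they only need when two other things fail, so the damage masquerades as an interaction between those two.

Seven repeats is eleven short of native Spt5. Your double could be exaggeratedly drug-sensitive, suggesting parallel pathways where there is one. That reversal occurs with Prf1 in reporter silencing, though for TFIIS it is only a possibility.

Take the six weeks. Truncation counts as another mutation even when its control grows like wild type and the phosphosite mutant alone is equally sensitive at both lengths. Put the fully substituted eighteen-repeat array at the endogenous locus, and compare wild type, both singles and the double in biological replicates. Run the corresponding short strains alongside to see whether length changes the interaction, but draw the pathway from the native-length results.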